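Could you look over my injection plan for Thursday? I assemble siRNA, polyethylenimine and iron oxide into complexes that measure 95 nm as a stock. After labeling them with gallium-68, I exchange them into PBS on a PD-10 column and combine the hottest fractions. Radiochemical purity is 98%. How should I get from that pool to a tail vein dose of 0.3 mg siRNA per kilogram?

Charge-assembled complexes can form micron-sized aggregates during PD-10 desalting into PBS, which neither stock size nor radiochemical purity reveals. Injected directly, these may lodge in the lungs.

Pass your pool through a sterile 0.22 µm PVDF filter, expecting to lose about a fifth. Measure the filtrate's activity and siRNA concentration, then inject a volume equal to 0.3 mg/kg × body mass ÷ filtrate concentration.

Evidence across formulations is limited, so rehearse with nonradioactive gallium. Check recovery and siRNA retention, and require one light scattering peak with a polydispersity index below about 0.3.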